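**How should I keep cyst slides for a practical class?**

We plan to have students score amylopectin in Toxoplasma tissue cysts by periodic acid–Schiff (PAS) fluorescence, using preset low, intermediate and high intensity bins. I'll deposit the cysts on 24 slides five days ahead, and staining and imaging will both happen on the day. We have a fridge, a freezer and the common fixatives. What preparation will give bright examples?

**Best answer**

Fading dye is the usual fear with class slides, but yours will spend their wait unstained.

Think instead about the fact that you're choosing a preservative for something that will be judged by its brightness. Treatment before staining can change how much signal a given amount of material yields, and a recipe that suits one substance may not suit its relatives.

The tempting recipe here is alcohol, which keeps soluble glycogen from leaching. Amylopectin granules are insoluble in water, so they hardly need that protection. And as a matter of observation, with no known explanation, cysts fixed and stored in methanol at −20 °C fluoresce more weakly. Relative trends survive, but your students would see pixels slide into lower bins and score the cysts as poorer in amylopectin than they are.

For a strong signal, fix the deposited cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes. Nobody has established a maximum storage time, so rehearse the five-day wait with a spare slide. Then treat all 24 alike, and keep them in PBS at 4 °C until the class.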